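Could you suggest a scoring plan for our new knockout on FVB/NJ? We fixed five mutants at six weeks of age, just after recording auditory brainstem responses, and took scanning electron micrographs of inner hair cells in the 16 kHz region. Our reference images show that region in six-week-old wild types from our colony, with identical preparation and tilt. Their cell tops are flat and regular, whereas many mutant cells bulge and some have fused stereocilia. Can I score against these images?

Yes, use those wild-type images to define the normal surface, and score the mutants directly against them. A young reference becomes misleading when it is applied to older FVB/NJ mice, whose cuticular plates can normally enlarge and form a knob by about four months. Your mutants and reference animals were both six weeks old, so that change cannot explain the difference. The comparison you have is the right one.

1. Write down the criteria before scoring. Use the wild types to establish the range of apical area and contour, and define what will count as a fused or disarrayed bundle.

2. Code and shuffle the images so that the scorer does not know the genotype. Exclude torn or obscured cells by the same rule in both groups.

3. For every usable cell, record apical area, the presence of a bulge, and bundle condition in separate columns. A cell can have an abnormal surface and a normal bundle.

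4. For each mouse, divide the number of cells with abnormal surfaces by the number examined. Repeat the calculation for bundles.

5. Compare these fractions between genotypes, treating the mouse as the independent unit. Show each animal's value, since many cells from one ear do not replace additional animals.

6. Plot each fraction against the loss of response amplitude at 16 kHz. If you have recordings from six-week-old wild types at the same sound level, percentage loss is 100 × (1 − mutant amplitude / mean wild-type amplitude). Keep the two plots separate, because bundles and surfaces need not relate to hearing in the same way.

If coded scoring confirms an excess of bulging cells, report it as a surface abnormality of the knockout at six weeks in the 16 kHz region. You need no additional age groups to support that conclusion.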